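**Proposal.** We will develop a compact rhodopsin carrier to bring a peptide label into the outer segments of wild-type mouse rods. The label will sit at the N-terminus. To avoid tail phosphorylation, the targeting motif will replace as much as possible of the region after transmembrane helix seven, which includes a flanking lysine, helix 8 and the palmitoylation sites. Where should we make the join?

**Review.** Trimming as far as possible risks removing structural support along with the unwanted function, because the two can adjoin. Deleting a polymerase loop, for example, can take a DNA-contacting hinge residue with it, making a dispensable loop seem essential.

Your equivalent is the lysine, which probably holds helix seven in position. Without it, expect the carrier to remain in the endoplasmic reticulum despite its motif, and the tail to seem irreplaceable.

Make the join after the lysine. Pilot that construct beside the bare truncation and each single addition, since exit here takes both lysine and motif. Expect only about a third of the signal in outer segments. If you need more, restore helix 8 and its lipid anchor in a separate construct.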